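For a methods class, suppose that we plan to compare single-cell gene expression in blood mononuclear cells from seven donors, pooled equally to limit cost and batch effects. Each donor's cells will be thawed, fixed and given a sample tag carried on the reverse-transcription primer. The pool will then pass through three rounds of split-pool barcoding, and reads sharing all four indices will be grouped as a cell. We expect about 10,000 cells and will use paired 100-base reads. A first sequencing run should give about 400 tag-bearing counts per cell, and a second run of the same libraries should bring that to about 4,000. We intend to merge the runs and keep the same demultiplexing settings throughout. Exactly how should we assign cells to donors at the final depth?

Sample tags usually suggest a hashing classifier, which compares each cell's counts across tags and calls singlets, doublets and negatives. With such a classifier, going from 400 to 4,000 counts could push background over fixed thresholds and create false doublets. That reasoning, however, requires the cell to be defined independently of its tag, as with antibody tags in droplets.

Here the tag enters the cDNA during reverse transcription, before pooling, and is one of the four indices defining a cell, alongside the three split-pool barcodes. Every read in a cell therefore has the same tag by construction. There is no within-cell mixture to model at either depth.

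Two cells from different donors could follow the same path through all three rounds, but their tags still separate them. Grouping on three indices and taking the majority tag would throw away that information. Two cells from the same donor on the same path would merge, yet the donor would still be correct.

Sequencing errors or leftover primers could create small groups bearing a wrong tag, and deeper sequencing would reveal more of them. These would be separate, usually low-count barcodes, affecting which groups are accepted as cells without changing the donor of a real cell. Genotype-based assignment is also unnecessary, since it would infer from sparse variants what the primer already records.

Merge the runs, group reads by all four indices, and collapse duplicate molecules across both runs together. Then assign each cell by direct lookup of its reverse-transcription tag in the tag-to-donor table, accepting exact matches or unambiguous one-base corrections and discarding other reads. Apply no tag-count threshold, ratio or mixture model, and keep this rule unchanged between depths.

Essentially every real cell should receive one donor, the same at both depths, with high confidence because this follows from the barcode structure. The one precaution is to set the cell-versus-background cutoff from the merged barcode-rank curve, since the shallow run's cutoff could admit background groups.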